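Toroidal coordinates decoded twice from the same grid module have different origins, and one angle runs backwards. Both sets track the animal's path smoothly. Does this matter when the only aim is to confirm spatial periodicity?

No, it doesn't matter, and nothing is wrong. Persistent cohomology gives each circular coordinate only up to an arbitrary origin and sign, so two decodings of the same torus can differ in just this way. Shifting the origin slides the pattern across the arena, and reversing an angle changes the direction in which phase increases. Neither changes the spacing or orientation of the repeats.

Smooth tracking alone doesn't establish periodicity, though, so take either decoding and check that it repeats:

- Map the cosine and sine of each angle against the animal's position. Each should form evenly spaced, parallel stripes. If you bin the angles themselves, use circular means to avoid artifacts at the wraparound.
- Compare the two stripe directions, which should be about 60 or 120 degrees apart. The stripe period should be about 0.87 times the grid spacing, because it measures the distance between rows of fields.
- For a number, fit each angle as a linear function of x and y, modulo 2π, on half the session. Report the mean resultant length of the residuals on the other half, against the same fit with the trajectory shifted in time. This score ignores origin and sign.

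You only need to align the decodings if you want to overlay them or compare cells' phases between runs. In that case, flip the reversed angle and subtract the circular mean of its difference from the reference, then remove the other angle's offset in the same way. The remaining differences should cluster tightly around zero.

A future run may also swap the angles or return their sum or difference as one coordinate. That is equally harmless, since a hexagonal grid has three equivalent stripe directions and any two describe the torus. Fixing the random seed and saving the selected points will keep your figures reproducible. With a large module in a small arena you may see only one or two cycles, so rely more on the fit than on counting stripes.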